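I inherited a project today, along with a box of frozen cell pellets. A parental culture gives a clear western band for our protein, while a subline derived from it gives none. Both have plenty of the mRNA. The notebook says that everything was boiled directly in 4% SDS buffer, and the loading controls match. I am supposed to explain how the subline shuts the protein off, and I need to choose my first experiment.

A blot reports only the protein that was recovered, and even strong SDS does not guarantee full recovery. My "off" could therefore mean "low", whatever the loading controls show. Before studying synthesis or turnover, I will lyse equal pellets of both cultures with and without 300 mM NaCl in the sample buffer, handle them alike and run them side by side. The evidence for salt covers just one protein, so I need to see it work here. If it repeatedly improves a band that knockdown confirms, I will switch buffers for the whole project.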